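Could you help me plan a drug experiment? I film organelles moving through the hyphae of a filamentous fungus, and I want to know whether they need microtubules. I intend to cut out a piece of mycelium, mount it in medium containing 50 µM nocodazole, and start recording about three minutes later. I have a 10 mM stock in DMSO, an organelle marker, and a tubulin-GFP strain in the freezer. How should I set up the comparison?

Thaw the tubulin strain first. Your 50 µM is a budding yeast dose and could be severalfold too low. In *Podospora anserina*, bundles survive 175 µM, and immediate depolymerization takes about 350 µM. Any survivors could carry organelles and make transport look microtubule-independent. That evidence is thin and results vary between labs, so check your own fungus.

1. Make a 33 mM stock (10 mg/mL) in DMSO. Your present one would give 3.5% solvent at 350 µM.
2. Mount the reporter in 30, 60, 120, 175 and 350 µM. The top dose takes 10.5 µL of stock per mL of final medium. Dilute freshly and look for crystals.
3. Choose the lowest dose that clears bundles by three minutes, using the same kind of hyphae you will film.
4. Record organelles and tubulin together if possible, with DMSO-matched controls (about 1.1% at the top dose).
5. Score the fraction moving and their speed over whole recordings.

If transport stops, test for recovery after washout, since high doses might be toxic. If it continues, conclude nothing until you have seen that the bundles are gone.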